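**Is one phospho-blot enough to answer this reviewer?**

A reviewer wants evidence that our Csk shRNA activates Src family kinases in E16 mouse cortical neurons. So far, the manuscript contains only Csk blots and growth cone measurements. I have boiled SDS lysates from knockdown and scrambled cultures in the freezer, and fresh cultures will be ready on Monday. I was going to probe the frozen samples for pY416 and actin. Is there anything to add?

**Best answer**

Use Monday's cultures. Csk knockdown can activate kinases beside the plasma membrane while hardly shifting overall pY416, probably because unresponsive kinase elsewhere contributes so much signal. Your boiled samples have already lost the protein associations needed to recover the relevant pool.

Treat the live neurons with sulfo-NHS-biotin at 0.5 mg/mL in PBS for half an hour at 4°C, then rinse twice with 50 mM glycine in PBS. Make an SDS-free lysate using 1% Triton X-100 with protease and phosphatase inhibitors. Keep a portion as input and give the rest an hour with streptavidin-Sepharose in the cold. The labeled surface proteins bring their intracellular kinase partners with them. Wash, boil in reducing sample buffer, and probe both fractions for pY416 on the same unsaturated blot.

With loading proportions fixed, calculate pull-down/input for every dish. Divide knockdown by paired scrambled, repeat with independent preparations, and run a one-sample t test against one. Show the reviewer both fractions, a no-biotin control, and total Src and Fyn in the pull-down. Describe any increase as Src family activation, since pY416 cannot distinguish the members.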